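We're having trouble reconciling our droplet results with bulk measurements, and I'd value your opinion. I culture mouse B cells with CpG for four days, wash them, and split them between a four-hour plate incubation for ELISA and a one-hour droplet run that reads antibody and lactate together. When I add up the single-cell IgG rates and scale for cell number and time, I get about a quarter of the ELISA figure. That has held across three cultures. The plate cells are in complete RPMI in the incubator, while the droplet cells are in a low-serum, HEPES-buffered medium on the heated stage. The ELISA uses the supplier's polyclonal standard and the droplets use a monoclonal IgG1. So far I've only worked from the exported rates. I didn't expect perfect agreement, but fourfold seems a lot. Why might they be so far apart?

My best bet is that the droplet analysis undercounts your strongest secretors, though smaller biases could multiply to fourfold.

1. Fast plasmablasts can saturate the assay within minutes, giving flat or falling traces that get underestimated or discarded. Inspect raw traces, including rejects, then fit early points or image sooner.
2. If your probe is Alexa Fluor 647, B cells plus lactate mix can destroy it, apparently by oxidation. Compare whole-droplet intensity with neighbouring empties, and treat fading droplets as unmeasurable. If many fade, take IgG rates from a run without the mix.
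3. The standards may disagree, especially as CpG favours IgG2 and IgG3 over IgG1. Run your monoclonal in the ELISA, and ELISA-quantified supernatant in droplets, to get a correction.
4. Droplet conditions may slow secretion. Compare both media on plates at one and four hours, and measure the chamber temperature.
5. Carryover may inflate the ELISA, so subtract a time-zero supernatant.

Also check that your scaling counts non-secretors. If a steady gap remains, report relative droplet rates.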